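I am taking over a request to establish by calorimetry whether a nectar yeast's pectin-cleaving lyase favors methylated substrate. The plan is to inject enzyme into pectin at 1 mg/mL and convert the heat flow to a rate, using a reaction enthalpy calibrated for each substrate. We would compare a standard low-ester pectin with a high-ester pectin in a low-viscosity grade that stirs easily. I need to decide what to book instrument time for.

The low-viscosity grade catches my eye, because it suggests a lower molecular weight. Smaller products can be cleaved faster, and that can count for more than methylation. The advantage may come from shorter chains or from a different distribution of methyl groups. A higher rate in the high-ester cell would therefore leave our question open.

I need size, methylation, galacturonic acid and acetylation measured for both powders. I also need a large methylated pectin, half of it sonicated and shown to have lost size but no esters. Running both halves and polygalacturonic acid at 0.1 and 2 mg/mL will reveal whether shortening or loading matters for this enzyme. Two loadings are necessary because a gap arising mainly from Km narrows toward saturation.

For the eventual claim, I can regress rates from some fifteen characterized pectins on size, methylation and composition, then look for agreement with rate curves on large pectins near 0, 55 and 80% methylation. I will send the powders for analysis now and book the first session for the six check conditions.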